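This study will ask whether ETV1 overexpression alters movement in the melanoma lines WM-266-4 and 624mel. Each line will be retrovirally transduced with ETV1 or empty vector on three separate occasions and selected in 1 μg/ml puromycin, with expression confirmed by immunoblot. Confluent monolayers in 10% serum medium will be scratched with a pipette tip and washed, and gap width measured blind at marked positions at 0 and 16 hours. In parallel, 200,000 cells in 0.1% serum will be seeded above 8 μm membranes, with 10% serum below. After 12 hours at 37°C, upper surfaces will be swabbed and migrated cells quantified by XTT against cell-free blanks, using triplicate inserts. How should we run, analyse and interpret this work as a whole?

Neither assay records movement directly. Gap width responds to migration, spreading and division, while XTT responds to the number of cells left after swabbing multiplied by their reducing activity. The useful question is what ETV1 could do to these readings if motility were unchanged.

Faster division could narrow the scratch in 10% serum. However, with a rough doubling time of 30 hours, even a 20% faster growth rate gives only about 8% more cells by 16 hours. That could colour a marginal difference but would hardly explain a large one, and it matters less still in the 12-hour insert assay. Mitomycin is therefore unnecessary unless cell counts show a substantial growth difference.

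ETV1 could also alter XTT reduction per cell, which cell-free blanks would not reveal. A 50% change in signal would need a 50% change in reducing activity, which is possible but not particularly expected, and it would not itself close a scratch. A dilution series of each seeding suspension, plated alongside the inserts, would measure this and confirm the linear range.

The design is sound and can run as planned, with vector and ETV1 cells matched for confluence and time since selection. Calculate the distance closed in micrometres, checking that gaps remain open at 16 hours, and express blank-subtracted XTT relative to the matched vector control and dilution series. Average positions and inserts within each transduction, then analyse the three paired comparisons separately for each line, reporting effect sizes and intervals. A concordant change in both assays supports an effect of ETV1 overexpression on motility, in whichever direction it falls. A change in inserts alone points towards chemotaxis, attachment or passage through pores, while a change in scratches alone suggests collective movement, provided growth is similar. An effect in only one line should be reported as specific to that line.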